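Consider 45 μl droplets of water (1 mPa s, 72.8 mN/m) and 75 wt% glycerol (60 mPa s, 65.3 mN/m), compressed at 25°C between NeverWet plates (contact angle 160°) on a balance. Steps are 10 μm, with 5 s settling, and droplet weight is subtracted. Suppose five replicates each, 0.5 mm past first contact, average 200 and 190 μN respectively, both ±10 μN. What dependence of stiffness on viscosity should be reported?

Let's start with force over displacement. We get about 0.40 N/m for water and 0.38 N/m for glycerol, each ±0.02, across a sixtyfold viscosity change. With a radius of 2.2 mm, glycerol's viscous relaxation time, viscosity times radius over surface tension, is roughly 2 ms. After 5 s, we are measuring an equilibrium shape.

What else differs between the liquids? Surface tension is 10% lower for glycerol, so simple scaling takes 200 μN to about 180 μN. Glycerol is also about 20% denser, and subtracting weight doesn't remove its extra sag, but that is a modest geometric correction. Dividing stiffness by surface tension gives us 5.5 and 5.8, which agree within the scatter.

Does the weight subtraction itself cancel? Fifty steps take at least four minutes, during which water might lose roughly a microlitre in room air, while the glycerol mixture changes little. That costs about 10 μN in weight and perhaps as much again through shrinkage. It stops us from interpreting a 5% difference, but it couldn't conceal a substantial viscosity effect. Even a dependence on viscosity to the power 0.1 would raise the force by 50%, or about 100 μN.

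We should report no detectable dependence of quasi-static stiffness on viscosity from 1 to 60 mPa s, to within roughly 10%. The stiffness averaged over 0.5 mm of compression is about 0.4 N/m for both liquids, consistent with a restoring force set by surface tension.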